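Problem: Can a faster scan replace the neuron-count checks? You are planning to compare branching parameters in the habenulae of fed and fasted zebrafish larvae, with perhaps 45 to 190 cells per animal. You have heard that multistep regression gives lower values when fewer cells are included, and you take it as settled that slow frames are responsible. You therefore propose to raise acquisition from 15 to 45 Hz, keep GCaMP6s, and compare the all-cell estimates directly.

Answer: Keep the checks. The decline with fewer neurons is real in habenula recordings, but your shortcut rests on an explanation that is only probable there. In a simulated lattice, the underestimate comes from a combination, in which spikes from a small, fixed set of cells are summed into slow frames. The same probably happens in fish, although differences among real neurons may contribute too. Faster scanning would leave those differences in place, and GCaMP6s would respond just as slowly, so it may go on pooling spikes over time.

Test the new settings this way:

1. Record at the rate you intend to use and infer spikes with your normal pipeline.

2. In each larva, pick cells at random at several sizes, for example 20, 45, 90 and 140, as its total permits. Make about 100 draws per size.

3. Sum the spikes of each draw frame by frame and refit m. Plot the average against cell number, finishing with all cells. This shows whether count matters, without identifying the cause or correcting it.

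4. To compare old and new recordings, use τ = −Δt/ln(m), where Δt is the frame interval. Shorter frames bring m closer to 1 even for unchanged dynamics, so a higher raw value is no evidence that the problem has gone.

5. If the curves are flat across your animals' counts, use all cells in the fed and fasted comparison.

6. If they are still rising, treat m as a possible lower bound. First try an additional comparison at the highest practical count shared by the animals, averaging over draws, and see whether the difference holds at other counts.

7. Report both versions, since matching loses cells, excludes larvae below the chosen count and may leave a bias related to true m.

Scan faster if it suits the experiment, and choose the analysis from the curves you get at that speed.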